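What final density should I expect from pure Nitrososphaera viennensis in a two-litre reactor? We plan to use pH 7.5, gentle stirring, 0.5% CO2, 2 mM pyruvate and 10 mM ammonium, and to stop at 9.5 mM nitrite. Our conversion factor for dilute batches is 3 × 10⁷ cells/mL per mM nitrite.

Best answer: You are carrying a yield from a light workload to a heavy one, which assumes that every supporting ingredient lasts the distance. If one doesn't, growth falls short although food remains available. Think of mouse pups weaned early onto recovery gel. They have something to eat but stay small, possibly from malnutrition, whereas pups on moistened chow grow almost normally.

Your incomplete diet is ammonium with too little pyruvate. The cells get their carbon from CO2, but they use up pyruvate neutralizing the peroxide that accompanies ammonia oxidation. The pups can't tell you where growth will stop, but for this recipe it is about 6 mM nitrite and 1.8 × 10⁸ cells per mL. Nitrite continues upward, so your factor would promise nearly 2.9 × 10⁸, about 60% too much.

Pyruvate shortage is the probable reason, though the evidence is thin. Supply at least half as much pyruvate as total ammonium, here 5 mM, and check for bacterial contaminants, which it encourages. You should then approach 3 × 10⁸, but confirm that with late counts. If you must harvest the original recipe uncounted, budget on 1.8 × 10⁸ per mL before recovery losses.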